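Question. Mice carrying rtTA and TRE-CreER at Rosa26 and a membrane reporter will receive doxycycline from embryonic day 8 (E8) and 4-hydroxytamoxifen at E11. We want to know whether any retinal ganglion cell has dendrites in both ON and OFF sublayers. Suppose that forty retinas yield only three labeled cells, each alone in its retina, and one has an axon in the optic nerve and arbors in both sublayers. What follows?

Model answer. Overlapping neighbors could mimic a double arbor, but this cell has no labeled neighbors.

The low yield recalls another problem. A promoter kept inactive as an embryo develops can become hard to induce, probably through epigenetic silencing. With these alleles, starting doxycycline after about E5 leaves few or no labeled cells, whatever the 4-hydroxytamoxifen dose, which is why sparse labeling normally starts it at E2–E4.

That may well have happened here, but it misleads only when a conclusion rests on the cells that are missing. The question is whether even one such cell exists, and failing to label others cannot give this one a second arbor. Conclude that bistratified ganglion cells exist, without estimating their frequency. Report the reconstruction, with no need to repeat on an earlier schedule.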